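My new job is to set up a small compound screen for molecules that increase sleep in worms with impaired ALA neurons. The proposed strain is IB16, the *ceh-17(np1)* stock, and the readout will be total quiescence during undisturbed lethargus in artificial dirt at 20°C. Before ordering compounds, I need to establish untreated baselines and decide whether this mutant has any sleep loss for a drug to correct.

The natural first move would be to compare untreated IB16 with N2 and abandon the mutant if their totals agree. But I would be throwing away a real phenotype. IB16's background suppresses its quiescence deficit. Once outcrossed, *np1* animals rest less than wild type, with shorter sleeps and longer active spells, and that is the gap my screen needs.

I'll begin with allele-specific PCR for *fln-2(ot611)* in the stock and our N2. IB16 carries this nonsense allele. It is tempting to blame it, but some other variant could be doing the suppressing, so I won't approve a strain on its *fln-2* genotype alone.

Next I'll make baseline movies at one frame per 2 seconds. A worm is quiescent when it shifts less than 1% of its body size between frames. More than 6 seconds of continuous quiescence makes a sleep bout, and whatever remains goes into motion bouts.

Then I'll line up each sleep bout with the motion bout leading into it, test whether sleep gets longer as motion does, and check that trend against N2's. Wild type compensates this way. The mutant doesn't detectably do so, with or without outcrossing, so I can see a defect before spending generations on crosses.

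The step that makes the screen usable is the backcrossing. I'll cross IB16 repeatedly to a wild type verified to lack *ot611*, holding on to *np1* and getting rid of *ot611*. Afterward I'll record wild type, the stock and the new line together. Total quiescence is a useful measure in the outcrossed mutant, so the readout can stay.

Someone will probably suggest multiwell plates for throughput. I can't assume the masking behaves the same in another arena, so a switch would mean repeating the three-strain comparison there.

I'll hold the compound order until the outcrossed line is ready, and build the screen on that line.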